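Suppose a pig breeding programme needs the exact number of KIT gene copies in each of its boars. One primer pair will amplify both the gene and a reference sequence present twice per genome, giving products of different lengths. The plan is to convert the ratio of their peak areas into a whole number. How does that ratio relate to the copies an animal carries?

Let a boar carry n copies, of which d fail to amplify because of primer-site variants. Each remaining copy contributes equally to the test peak. With both reference copies amplifying, the ratio is

R = k(n − d)/2,

where k is fixed by calibration. The estimate is therefore

2R/k = n − d.

Since d is an integer, a missed copy leaves the estimate on an integer, and a confidence filter accepts it. Since d belongs to the animal's DNA, averaging repeats also converges on n − d.

Now measure at several separate sites. A variant removes a copy from one marker while the others still register n. This is the basis for counting by multiplex ligation-dependent probe amplification (MLPA).

Such undercounting is established for a human beta-defensin paralog ratio test in Europeans. Its frequency for these pig primers is unknown, so d cannot be assumed to be zero. Write unconfirmed results as "3 detected, 4 not excluded", and obtain exact counts with MLPA probes spread across the KIT repeat, calibrated against pigs of known copy number.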